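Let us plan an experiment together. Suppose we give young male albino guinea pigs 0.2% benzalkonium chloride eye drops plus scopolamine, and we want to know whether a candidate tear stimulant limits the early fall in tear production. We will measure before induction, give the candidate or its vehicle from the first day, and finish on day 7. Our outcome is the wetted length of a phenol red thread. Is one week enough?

You may remember that this regimen calls for patience when the question is pain. People who run it find that corneas are swollen, sometimes ulcerated and almost numb around day 10, and hypersensitive to touch by day 21. Someone testing an analgesic who takes a baseline after a week or two therefore risks recording the opposite of the state they hope to treat. That person should keep inducing, as welfare allows, and take the baseline on day 21.

Now look at what we are measuring. It is the wetting of a thread during the first week. Early tear loss is the very thing we want to study, and nothing in our comparison depends on the cornea becoming hypersensitive later. Waiting three weeks would carry us past our question and subject the animals to more injury.

So we arrange veterinary monitoring and humane endpoints, measure tears before induction, and randomize to candidate or vehicle. We keep saline controls alongside and have a masked observer read the threads. Then we finish on day 7, as planned.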